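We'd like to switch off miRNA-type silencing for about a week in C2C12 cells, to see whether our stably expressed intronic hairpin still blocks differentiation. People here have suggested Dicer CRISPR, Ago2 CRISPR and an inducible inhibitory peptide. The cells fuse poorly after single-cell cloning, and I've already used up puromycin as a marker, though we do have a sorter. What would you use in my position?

I'd use the inducible peptide, T6B. This TNRC6B fragment blocks TNRC6 recruitment by all four Argonautes, works reversibly and needs no single-cell cloning.

Put fluorescently tagged T6B in an all-in-one doxycycline-inducible lentivector with a different constitutive color, and sort a large pool, keeping the cells subconfluent. Titrate doxycycline from 0.1 to 1 µg/mL, start 48 hours before differentiation, and refresh it every day or two.

Include these controls:

- Use the Argonaute-binding-deficient T6B mutant, also with doxycycline.
- Confirm derepression using a reporter with bulged sites for your hairpin.
- Induce T6B in cells lacking the hairpin, since myogenesis itself relies on miRNAs such as miR-1 and miR-206. If fusion suffers, shorten the pulse and score myogenin as well as myosin heavy chain.

T6B leaves Ago2 slicing intact, so a persistent block could still reflect cleavage of a highly complementary target. Ago2 CRISPR is the better test for that, using Cas9 RNPs in a bulk population, but it leaves repression by the other Argonautes. Expressed hairpins can stay active without Ago2 even when a transfected siRNA's seed effect disappears. This may not hold in C2C12, so check with a known seed-acting hairpin expressed like yours. A persistent block in the knockout argues against miRNA-type silencing only if that control stops working. Dicer knockout is slow, irreversible and likely to impair the cells.

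I'd also make a seed-mutant hairpin, checking that splicing and processing are preserved. It gives you an interpretable answer even if global miRNA inhibition prevents differentiation.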